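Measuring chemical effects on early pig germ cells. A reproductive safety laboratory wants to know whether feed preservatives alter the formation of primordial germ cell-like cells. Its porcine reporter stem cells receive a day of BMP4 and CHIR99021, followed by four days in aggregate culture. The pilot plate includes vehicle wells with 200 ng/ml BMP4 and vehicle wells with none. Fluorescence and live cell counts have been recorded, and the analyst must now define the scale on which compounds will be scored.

Each day 4 reading arises from two successive treatments. Cells in a well labeled "no BMP4" have already received BMP4 and a WNT agonist, which may be enough to start specification. In some lines, further BMP4 reduces germ cell formation. A scale that assigns 0% to those wells and 100% to the high dose could therefore run backwards.

Establish the working condition before scoring compounds. Define fluorescence background with undifferentiated cells and cells lacking the reporter. Run aggregate BMP4 at 0, 12.5, 50 and 200 ng/ml, giving zero as many wells as any other dose. For each, calculate the positive fraction and multiply it by live cells per aggregate to obtain yield. Select a dose that performs well on both, and verify germ cell identity in sorted cells. Then express compound responses relative to vehicle at that dose, even if the dose is zero.

Suppression by additional BMP4 has only limited support, from rhinoceros cells, and its mechanism is unproven. Each pig clone needs its own repeated titration. Success at zero would not show that specification is independent of BMP.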